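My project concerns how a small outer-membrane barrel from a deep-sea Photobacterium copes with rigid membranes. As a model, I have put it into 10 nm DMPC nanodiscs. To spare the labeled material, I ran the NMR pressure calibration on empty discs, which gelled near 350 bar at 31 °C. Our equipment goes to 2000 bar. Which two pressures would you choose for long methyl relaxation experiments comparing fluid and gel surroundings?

The natural first choice is to bracket your calibration, say at 1 and 700 bar. Both experiments would probably see mostly fluid lipid. Inserting even one small barrel can raise the gelation pressure by 600–650 bar, comparable to taking 10 °C off the melting temperature. Adding that to your 350 bar predicts a midpoint near 1000 bar, so keep 31 °C and provisionally choose 1 and 1600 bar.

The shift has not been established across proteins, so calibrate on the labeled sample before committing. Raise the pressure 100 bar at a time, let it settle for 15 minutes, and record a proton spectrum. Choose one pressure on either side of the S-shaped drop in acyl signal. To be sure the drop is gelation, see that warming delays it and a low-melting unsaturated lipid eliminates it.

At the upper pressure, check for second methyl peaks before treating lost intensity as faster relaxation. Also be careful with the word "rigid." According to simulations, the two lipid layers encircling the barrel stay largely disordered after the outer ones gel.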